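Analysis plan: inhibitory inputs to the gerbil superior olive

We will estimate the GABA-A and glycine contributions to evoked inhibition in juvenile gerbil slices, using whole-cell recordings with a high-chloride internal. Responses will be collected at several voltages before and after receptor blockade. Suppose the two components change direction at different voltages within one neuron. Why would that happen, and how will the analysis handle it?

Such a split occurs in mouse cochlear nucleus, where GABA-A currents can reverse 10–15 mV to the negative side of glycine currents. Its cause is unknown. GABA synapses might lie on distant, poorly clamped dendrites, an idea that is untested, or local chloride might really differ. Either way, amplitudes at one voltage would mix conductance with driving force.

As the evidence differs from lab to lab, we will assess our gerbil neurons directly, beginning with about five per type. Currents spanning −107 to +13 mV will be plotted against voltage corrected for junction potential and residual series resistance. The gabazine-sensitive response remaining in 2 µM strychnine will represent GABA-A, and the response removed by strychnine will represent glycine.

Zero crossings separated by more than error and time-matched, antagonist-free drift will establish bias in amplitude ratios, without favouring either explanation. Slope estimates cannot fix dendritic clamp and await validation against those ratios. We will use one distant voltage if the reversals clearly agree, and otherwise report each neuron's two slopes at −60 mV.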